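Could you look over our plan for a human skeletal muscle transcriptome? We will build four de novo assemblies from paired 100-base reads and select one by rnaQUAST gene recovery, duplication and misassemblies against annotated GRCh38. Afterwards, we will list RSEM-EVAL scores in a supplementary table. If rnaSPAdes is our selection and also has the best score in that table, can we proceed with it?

Yes. Trouble arises when a read-based score makes the selection. In model animals and plants, RSEM-EVAL prefers completeness even with heavy duplication, and TransRate prefers leanness even with fragmentation, giving roughly opposite average rankings. That varies by lab, so anyone selecting by score should check both on their own candidates.

Your selection rests on recovery, duplication and false joins measured directly against an annotated genome, which is the evidence that would settle such a disagreement anyway. List RSEM-EVAL as planned and go ahead with rnaSPAdes.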